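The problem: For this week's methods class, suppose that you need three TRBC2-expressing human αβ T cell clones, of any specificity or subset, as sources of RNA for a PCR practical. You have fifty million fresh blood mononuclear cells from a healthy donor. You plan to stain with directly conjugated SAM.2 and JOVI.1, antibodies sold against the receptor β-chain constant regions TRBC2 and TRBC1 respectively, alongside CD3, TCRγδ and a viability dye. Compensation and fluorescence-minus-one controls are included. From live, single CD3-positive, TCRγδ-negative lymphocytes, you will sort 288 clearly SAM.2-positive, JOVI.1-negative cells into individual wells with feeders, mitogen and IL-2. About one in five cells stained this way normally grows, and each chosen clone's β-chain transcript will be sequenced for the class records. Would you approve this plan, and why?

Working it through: I need only three clones, and 288 wells at one in five should give about 58. That leaves a wide margin, so the question is whether anything could make nearly all of them unsuitable.

Antibodies against the receptor and CD3 can stimulate cells or affect their survival. But the stated growth rate already applies to cells stained this way, and I am deliberately activating them with mitogen anyway. Supply is no difficulty either. From what I know of healthy blood, roughly half or more of αβ T cells use TRBC2, so fifty million mononuclear cells contain millions of candidates.

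Could the gate pick the wrong cells? The two constant regions differ very little, and antibodies against them might compete or cross-react. Relying on absent JOVI.1 staining alone could admit poorly stained TRBC1 cells, but I am also requiring clear SAM.2 staining, with compensation and fluorescence-minus-one controls, and excluding dead cells, doublets and γδ cells. Staining might still favour certain receptors or subsets. That would matter for measuring frequencies or repertoire, whereas any three TRBC2 clones will serve here. An occasional misidentified clone would be exposed by the planned sequencing, with dozens of replacements available.

Then there is the RNA itself. Feeders could contribute TRBC1 transcripts early on, but they are normally irradiated and disappear as the clones expand. A clone can also transcribe a nonproductive rearrangement from its other allele. That would not stop it supplying TRBC2 template, and the practical does not require the complete absence of TRBC1 RNA.

Expansion will take a few weeks, but I read this as a planning exercise for this week's class, with no requirement to have the RNA within days. A bulk sort would be quicker, though it would not provide the clones requested.

None of these objections survives the modest goal and the checks already included. I am very confident of getting three suitable clones, and I would approve the plan as written.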